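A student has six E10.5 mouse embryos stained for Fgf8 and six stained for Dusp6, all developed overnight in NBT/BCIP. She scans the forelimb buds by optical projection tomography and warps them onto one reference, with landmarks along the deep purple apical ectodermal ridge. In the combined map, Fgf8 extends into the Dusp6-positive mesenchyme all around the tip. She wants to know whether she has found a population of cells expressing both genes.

These scans record anatomy as autofluorescence, and dense NBT/BCIP blocks that light. A heavily stained ridge is therefore missing from the very image used to align it.

**1. What is the likeliest explanation for her shared band?**

It is probably a mapping artefact. It seems logical that landmarks placed under an invisible ridge would throw its signal outward and leave a gap. The error actually runs inward, placing ridge signal over mesenchymal domains. Poor landmarks and limited resolution probably both contribute. Agreement among her embryos offers no reassurance, since all were stained alike.

**2. How should she rebuild the map?**

Above all, she should detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde to limit background. For Dusp6, she should scan a development series and select a stain depth that shows the pattern while sparing the autofluorescence. Her reference should be an unstained embryo of matching stage, fixed in 4% paraformaldehyde plus 0.2% glutaraldehyde for bright anatomy.

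Next she places landmarks on the ridge, at the flank junction and at proportional distances along the axes. She fits a thin-plate spline to the anatomy, verifies it against the reference and carries the signal through the same transformation. For any unfamiliar pattern, she combines about four or more buds voxel by voxel. A median resists outliers, whereas a mean gives fuller extent but leans towards dark specimens.

**3. What may she conclude from the new map?**

She may describe broad domains and gradients within a bud. She should not compare absolute levels between buds, particularly as chromogenic signal compresses high expression. Nor can she assign signal to touching layers, because fluorescence may reduce the overlap without abolishing it. The error has no established size, so she should gauge it by mapping markers known to be confined to ridge and to adjacent mesenchyme. A band about as deep as their overlap remains unresolved. Her proposed population needs confirmation in unwarped scans, sections or, best of all, a double-labelled bud.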